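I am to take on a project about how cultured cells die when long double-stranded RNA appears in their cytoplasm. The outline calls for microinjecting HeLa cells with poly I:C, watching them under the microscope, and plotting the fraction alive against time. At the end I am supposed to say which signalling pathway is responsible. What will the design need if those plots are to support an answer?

These curves arise from two signals acting in the same cell. Injected poly I:C activates PKR, and PKR makes signalling through TRIF lethal, at least partly because the caspase 8 inhibitor cFLIP falls. Since TRIF serves endosomal TLR3, a search confined to cytosolic sensors would pass it by.

So my core experiment is a time course at 1 µg/µl in four lines: unedited, PKR-null, TRIF-null and doubly null. I expect PKR loss to cripple killing, TRIF loss to spare some cells, and the double loss to spare them all.

I also need each signal by itself and the two at once. PKR-null cells carrying gyrase B–PKR will get 10 nM coumermycin A1 to activate it, 5 µg/ml poly I:C in their medium, or both. I will blot cFLIP's two isoforms and cleaved caspase 8 at hour 3 and track survival until hour 12.

Six hours of 20 µM chloroquine beforehand reduces death after injection, so that goes in too, though RNA movement into endosomes remains conjecture. I will start with the double knockout, as it will take longest to make.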